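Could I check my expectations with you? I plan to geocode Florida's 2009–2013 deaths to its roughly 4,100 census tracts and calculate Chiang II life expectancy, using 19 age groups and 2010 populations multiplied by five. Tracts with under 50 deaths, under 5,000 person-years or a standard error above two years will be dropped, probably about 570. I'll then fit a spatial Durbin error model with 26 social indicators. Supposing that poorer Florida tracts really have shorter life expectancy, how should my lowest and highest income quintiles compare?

It helps to set your thresholds against a typical tract. Florida had about 18.8 million residents in 2010, giving roughly 4,600 per tract, or 23,000 person-years. Roughly 175,000 deaths a year gives about 200 per tract over five years. Both are around four times your minimums, and standard errors should commonly be roughly 1 to 1.5 years. Averaged over about 700 tracts per quintile, that noise becomes negligible.

The exclusions could still be selective, since they remove about 14% of tracts, especially small, young, student or military ones, and some poor tracts with imprecise estimates. Losing extreme tracts could narrow the contrast. But if a quintile lost 20% of its tracts, and those differed from the rest by three years, its mean would move only 0.6 years. Erasing a gap of several years would require far heavier and more lopsided selection. Comparing the incomes of dropped and retained tracts will show how far the result generalises.

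The denominators also lag a little, because the April 2010 census falls about 15 months before the midpoint of your deaths. A 5% understatement of population lowers life expectancy by roughly half a year. Fast-growing tracts could be further out, and seasonal residents can be counted in one place and have their deaths registered to another. These errors can distort individual tracts, but mortality would have to be differentially wrong by some 40% or more across whole quintiles to cancel a five-year gap.

Your lowest income quintile should therefore show clearly shorter life expectancy than the highest, by roughly four to seven years, with the middle quintiles falling in between. Make that comparison directly from the tract estimates. The income coefficient in the Durbin model will probably imply a smaller difference, because it holds education, employment and other correlated indicators constant.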